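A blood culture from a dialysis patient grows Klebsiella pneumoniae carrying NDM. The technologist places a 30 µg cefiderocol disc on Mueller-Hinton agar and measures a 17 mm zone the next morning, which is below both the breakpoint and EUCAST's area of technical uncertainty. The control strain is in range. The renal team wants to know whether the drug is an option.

**1. Does this zone establish resistance?**

No, it does not. In metallo-β-lactamase-producing Enterobacterales, cefiderocol discs can falsely indicate resistance even below the uncertain range, and many such isolates are susceptible in broth.

**2. What should the technologist do?**

She should report the result as pending and run microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, as for every resistant or uncertain zone in these organisms.

**3. What decides the final report?**

The minimum inhibitory concentration decides it. Subject to current breakpoints, 2 mg/L or less is susceptible and anything higher is resistant.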